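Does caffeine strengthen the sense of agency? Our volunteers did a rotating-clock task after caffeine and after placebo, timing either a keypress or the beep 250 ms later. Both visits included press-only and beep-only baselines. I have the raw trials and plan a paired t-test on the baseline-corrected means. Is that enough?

Caffeine affects alertness, so it could change how often people report the wrong event. Such slips move both means inward by about their rate times the delay, so four percentage points would mimic 10 ms of binding per event.

For each person and visit, fix normal densities from the baselines, timed from the press. Fit the untrimmed reports with (1 − p) × requested-event density + p × other-event density. Compare AIC against baseline-only and causal-inference models, then test caffeine with and without the people favoring slips, planning that exclusion beforehand.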